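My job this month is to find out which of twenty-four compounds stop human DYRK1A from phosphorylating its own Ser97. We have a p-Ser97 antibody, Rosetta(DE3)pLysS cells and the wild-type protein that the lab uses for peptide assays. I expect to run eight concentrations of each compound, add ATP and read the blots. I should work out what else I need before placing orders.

I need a different protein. Ser97 is phosphorylated during folding, and purified wild type gains essentially none with ATP. Neither phosphatase treatment nor cold expression will rescue it, so I would have no reaction to inhibit.

Cold-expressed Y319E does respond, probably because glutamate imitates a required phosphotyrosine. I will order it with N-terminal GST and C-terminal Twin-Strep tags, leaving Tyr321 alone because acidic residues there cause aggregation. I will induce from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, then purify on Strep-Tactin followed by glutathione beads.

Each 100 µl reaction gets 0.5 pmol of bead-bound kinase. At 37 °C, I will allow 30 minutes with compound in 1% DMSO, another 30 with 0.1 mg/ml BSA, and two hours with 100 µM ATP. From the p-Ser97 blots I will calculate (compound − no ATP)/(vehicle − no ATP) and fit four-parameter logistic curves.

Those potencies will be provisional. I will test all twenty-four on Y319E and confirm hits by adding them before cell-free translation of wild type.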